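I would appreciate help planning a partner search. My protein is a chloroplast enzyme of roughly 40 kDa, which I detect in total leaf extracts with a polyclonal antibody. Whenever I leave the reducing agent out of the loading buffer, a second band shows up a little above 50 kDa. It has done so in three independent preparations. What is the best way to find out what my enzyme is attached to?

A band like this can appear with nothing attached to your enzyme. Leaf extracts put a huge amount of Rubisco large subunit at 50–55 kDa, and leaving out the reducing agent can increase stray antibody signal on it. That background would repeat in every preparation and vanish on reduction, just as a complex would.

Establish whose band it is before hunting for partners:

1. Lay the antibody image over a protein stain of the same membrane. Presume background if the band coincides with Rubisco in shape and height.
2. Blot a null mutant without reducing agent. A band that remains is not your enzyme. If no mutant exists, remove Rubisco from the extract, or try preimmune serum, an irrelevant antibody and secondary only.
3. Compare monomer intensity between paired aliquots. No loss alongside a strong new band suggests background, without proving it.

The behavior is only thinly documented and may differ among antibodies, and real complexes can run there too. Begin the search only once the band is shown to contain your enzyme.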